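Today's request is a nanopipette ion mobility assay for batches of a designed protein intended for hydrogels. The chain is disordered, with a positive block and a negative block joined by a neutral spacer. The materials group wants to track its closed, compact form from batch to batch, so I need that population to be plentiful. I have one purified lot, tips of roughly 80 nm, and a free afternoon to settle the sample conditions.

Normally I would use 150 mM ammonium acetate, perhaps adding NaCl to encourage compact ions, but both would screen the attraction that closes this chain. It would open in solution and emerge extended and more highly charged, whatever slight tightening sodium adducts provided.

I will therefore desalt every batch into 20 mM ammonium acetate alone, keeping ionic strength low and identical. I am extrapolating from evidence on a single protein, so I will also spray this lot at 150 mM and check that its compact fraction, weighted by intensity across all charge states, is smaller.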